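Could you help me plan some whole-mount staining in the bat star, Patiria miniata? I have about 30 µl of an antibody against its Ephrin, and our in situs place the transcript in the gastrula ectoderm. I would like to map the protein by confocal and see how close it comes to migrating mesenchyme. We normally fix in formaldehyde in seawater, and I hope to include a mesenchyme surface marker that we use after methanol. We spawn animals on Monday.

Settle the fixation before you open that antibody. Sea urchin ectoderm displays most of its Ephrin on basal cytonemes, which are only 0.1–0.2 µm wide but up to 15 µm long. Both of your usual fixatives lose these projections in urchins while leaving the expected tissue stained. If bat stars are similar, you would get a credible map that understates the ligand's reach.

1. On the day, prepare 4% formaldehyde in PEM buffer: 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. This probably protects projections by removing calcium and stabilizing the cytoskeleton during crosslinking. Make a second portion with 0.2% Triton X-100.
2. Concentrate spare live gastrulae in three tubes. Remove all the seawater you can, as its calcium ties up the EGTA.
3. Give two tubes the PEM variants and the third your seawater fixative, using at least 20 volumes each. Let the embryos settle for 20 minutes at room temperature.
4. Wash gently in PBS and label with phalloidin. Pick the condition that keeps long basal projections and an intact blastocoel. Good shape under DIC is not enough.
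5. Check that your mesenchyme marker tolerates that condition.
6. Fix the main batch the same way, then wash, block and stain for Ephrin, actin and the marker.
7. Take confocal sections through the ectoderm in profile, covering at least 15 µm of blastocoel, and find the basal surface by DIC.
8. Verify that Ephrin-positive threads contain actin. Ventral ectoderm is the internal negative control in urchins, but use your in situs to choose one here. Only compare brightness between samples fixed alike.
9. Image live embryos expressing Lifeact-GFP or membrane GFP to establish that the projections precede fixation.

PEM for 20 minutes has worked for one ligand in one urchin species, judged qualitatively. The other settings are customary ones, so your pilot matters. Even if you find Ephrin on cytonemes, showing that signaling requires them will take another experiment.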